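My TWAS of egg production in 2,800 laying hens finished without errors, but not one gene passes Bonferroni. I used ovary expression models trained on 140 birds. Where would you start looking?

Start with the underlying GWAS, because limited power is likeliest and nothing may be broken. Without clear SNP peaks, an empty TWAS is unsurprising, and 140 birds will only give good models for genes with strong eQTLs.

If there are peaks, check whether nearby genes have usable models (cross-validated R² above 0.01, p below 0.05). Then check the fraction of model SNPs used. Much below 80% suggests mismatched builds, IDs or alleles, or a need for imputation. A deflated QQ plot would point to overcorrection, so try leave-one-chromosome-out kinship.

If all that looks fine, correct only for the genes actually tested, report 5% FDR results as exploratory, and run coloc at the best peaks. ChickenGTEx pituitary, hypothalamus and liver data are worth trying next, since the effect may lie outside the ovary.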